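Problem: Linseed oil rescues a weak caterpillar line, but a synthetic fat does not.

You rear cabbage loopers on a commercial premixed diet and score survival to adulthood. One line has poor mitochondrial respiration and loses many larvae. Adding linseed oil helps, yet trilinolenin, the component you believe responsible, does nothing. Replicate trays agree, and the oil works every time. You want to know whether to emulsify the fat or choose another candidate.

Retest the same fat on diet with and without its preservative, in both the weak line and healthy insects. Many insect premixes contain methylparaben (nipagin), an antifungal that can harm mitochondria. Together with mild toxicity from a synthetic preparation, it may cancel the whole benefit. Using one diet throughout cannot control for this, because the preservative may affect treatments unequally. The oil can keep working while the synthetic fat fails.

1. Get the full ingredient list, and check anything else the larvae touch. If no additive plausibly stresses mitochondria, give this test lower priority.
2. Make two diets differing only in the suspect additive. On each, offer no supplement, trilinolenin or linseed oil, keeping your original doses and delivery.
3. Rear both lines on all six diets. Even a small loss of healthy larvae on the fat suggests harm that could offset rescue.
4. Begin with at least five independent trays of 25 hatchlings per condition, adding trays if they vary widely. Use fresh diet and log microbial growth.
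5. Within each diet, subtract unsupplemented survival from supplemented survival to get the benefit. Masking is the benefit without preservative minus the benefit with it. Calculate a confidence interval using trays as replicates.

If the fat beats the unsupplemented, preservative-free control, it is sufficient on that diet. Compare it with the oil before crediting it with the full effect. If omission lifts every group equally, the preservative is harmful but does not explain your problem. If the fat still fails, examine purity, dose, uptake and combinations.

The evidence for masking comes from one fruit fly mutant, and combined mitochondrial stress remains an untested explanation. These trays will show whether masking occurs in your caterpillars.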